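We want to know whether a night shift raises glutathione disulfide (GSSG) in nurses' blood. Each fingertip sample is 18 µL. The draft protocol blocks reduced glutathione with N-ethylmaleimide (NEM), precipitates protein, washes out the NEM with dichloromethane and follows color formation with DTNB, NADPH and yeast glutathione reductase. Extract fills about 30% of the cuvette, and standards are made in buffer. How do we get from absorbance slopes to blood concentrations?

The usual calculation divides the sample's net slope by the calibration slope in buffer, which wrongly assumes that the enzyme works equally well in both.

Consider what produces a slope. The reductase recycles glutathione and also slowly reduces DTNB directly, so

v = b + f·k·C.

Here b is the blank, k is the uninhibited response, C is GSSG in the cuvette and f is the fraction of activity retained. Buffer standards have f = 1, so the usual calculation returns f·C.

Dichloromethane makes f about one half, probably because some dissolves in the extract and reaches the enzyme. Chloroform is worse, and ethyl acetate is far worse. Processing the standards cancels f from the answer but leaves the signal halved. To recover signal we must raise f itself, and 1-octanol, which barely dissolves in water, keeps it near 0.95.

NEM also inhibits. A five-volume octanol wash leaves about a fifth of it, so n washes leave 0.2ⁿ, and three take 2 mM to about 16 µM. The procedure follows.

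1. Immediately dilute the blood tenfold in hypotonic buffer with 2–2.5 mM NEM. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge.
2. Shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g and discard the upper layer. Do this three times in all, without evaporation.
3. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
4. Add DTNB and NADPH to 0.15 mM each, then reductase to 0.2 U/mL. Record A412 for two minutes, keeping everything at one temperature.
5. Process standards and blanks identically, since neutralized acid also inhibits.

Blood GSSG is then (v − b) divided by the processed calibration slope, multiplied by the overall dilution if standards are expressed as cuvette concentrations.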